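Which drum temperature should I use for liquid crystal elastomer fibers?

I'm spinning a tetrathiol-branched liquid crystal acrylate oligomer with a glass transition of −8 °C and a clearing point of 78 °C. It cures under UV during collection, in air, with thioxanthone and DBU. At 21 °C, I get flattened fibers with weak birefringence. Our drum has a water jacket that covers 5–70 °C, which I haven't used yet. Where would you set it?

Start with the surface near 50 °C. Cold water is tempting because it slows flow, but only crosslinking fixes fibers this soft. Warmth apparently speeds gelation more than it speeds merging and relaxation, so both shape and alignment can improve. The evidence is thin: 50 °C is not a proven optimum, and chilling is untested. To check, spin one warm mat and one unheated mat, wash both in dichloromethane, and compare them by electron and polarized microscopy. Stay below your clearing point, and suspect slow curing first if the fibers still fuse.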